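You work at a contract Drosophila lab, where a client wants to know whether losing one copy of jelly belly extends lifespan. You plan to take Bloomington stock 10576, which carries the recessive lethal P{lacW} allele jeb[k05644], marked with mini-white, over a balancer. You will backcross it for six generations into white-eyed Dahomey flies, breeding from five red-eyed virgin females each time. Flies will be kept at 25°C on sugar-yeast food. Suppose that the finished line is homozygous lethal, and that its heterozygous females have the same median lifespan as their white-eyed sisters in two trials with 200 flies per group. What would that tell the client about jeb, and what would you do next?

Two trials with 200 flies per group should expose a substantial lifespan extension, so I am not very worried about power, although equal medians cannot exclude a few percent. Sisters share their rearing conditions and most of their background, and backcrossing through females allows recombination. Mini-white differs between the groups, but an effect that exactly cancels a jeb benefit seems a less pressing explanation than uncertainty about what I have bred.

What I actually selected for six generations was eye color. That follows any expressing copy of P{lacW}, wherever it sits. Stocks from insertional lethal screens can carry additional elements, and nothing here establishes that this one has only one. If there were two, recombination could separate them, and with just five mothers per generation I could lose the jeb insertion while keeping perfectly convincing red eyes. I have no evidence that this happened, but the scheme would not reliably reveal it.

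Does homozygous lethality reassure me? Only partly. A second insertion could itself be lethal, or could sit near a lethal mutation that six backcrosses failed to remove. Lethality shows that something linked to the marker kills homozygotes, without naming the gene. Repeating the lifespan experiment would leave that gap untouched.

My protocol specifies red-eyed mothers, although mini-white can give anything from pale yellow to red depending on its position. Was I therefore choosing between insertions without meaning to? If the jeb element were the paler of two, its loss would hardly need bad luck. I would reject each female that inherited it alone.

Nothing in the genotype tells me its shade, so that part has to come from the limited experimental evidence on this particular stock. The jeb insertion tends to give orange eyes, while a second, separately lethal insertion gives red. That is no general rule about pale lines, and a PCR spanning the junction between P{lacW} and jeb is what would show it in my flies.

I would tell the client that the result is uninformative about jeb, since the red-eyed line has probably lost the allele. I would rederive it from the original stock, separating the eye shades and keeping the line identified by junction PCR. Once it gives a single pigmented shade and still tests positive after backcrossing, I would run the lifespan trials again.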